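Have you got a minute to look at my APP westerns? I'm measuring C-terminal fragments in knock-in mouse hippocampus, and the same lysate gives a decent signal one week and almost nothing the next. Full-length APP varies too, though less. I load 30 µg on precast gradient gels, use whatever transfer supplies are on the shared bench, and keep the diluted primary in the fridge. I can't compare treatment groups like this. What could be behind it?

I'd suspect the shared transfer supplies first, particularly membrane pore size. APP C-terminal fragments are only about 10–15 kDa and are retained much less reliably on 0.45 µm membrane than on 0.2 µm, which would explain why they vary more than full-length APP.

I'd tackle things in this order:

1. Standardize the transfer. Keep your own 0.2 µm membrane and make fresh buffer with 20% methanol and no SDS, since both low methanol and SDS weaken binding of small proteins. Use the same apparatus each time, starting around 100 V for 45–60 minutes in a cold mini tank.
2. Dilute the primary fresh. Stored or reused dilutions lose activity, and weak bands disappear first. This becomes the leading suspect if your good weeks followed a new dilution.
3. Protect the lysate. If the signal only ever declines, suspect degradation. Use protease inhibitors and single-use aliquots at −80°C.
4. Check the gel system. Use 4–12% Bis-Tris with MES buffer, or 10–20% Tris-Tricine, and stop before the dye runs off. With MOPS, these fragments can run at the front.

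To separate the first two, load one lysate in four lanes and transfer with two 0.2 µm membranes stacked over one pair, and a 0.45 µm membrane backed by a 0.2 µm over the other. Probe one front lane from each pair with fresh primary and one with stored, and both backing membranes with fresh. Fragments on a backing membrane show blow-through, while weaker signal with stored primary implicates the antibody.

If the fragments remain faint, try 0.2 µm nitrocellulose and boil it in PBS for five minutes before blocking, which often improves detection, or load a membrane-enriched fraction.

For the treatment comparison, balance groups across gels and include the same pooled reference on each. Use unsaturated exposures and report fragments relative to both total protein and full-length APP. I'd rerun the existing samples, because normalization can't correct selective loss of small proteins.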